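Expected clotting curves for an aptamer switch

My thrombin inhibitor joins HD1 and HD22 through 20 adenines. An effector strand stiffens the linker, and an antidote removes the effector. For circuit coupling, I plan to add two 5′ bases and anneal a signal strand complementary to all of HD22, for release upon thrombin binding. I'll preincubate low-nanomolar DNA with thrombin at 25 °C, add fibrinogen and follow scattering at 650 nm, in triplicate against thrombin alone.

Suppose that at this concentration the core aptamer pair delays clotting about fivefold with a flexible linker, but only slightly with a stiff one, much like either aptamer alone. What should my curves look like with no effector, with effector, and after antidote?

The fivefold delay depends on both aptamers folding and binding the same thrombin, HD1 at the fibrinogen-binding exosite I and HD22 at exosite II. The question is whether your additions preserve that. Two extra 5′ bases should have a modest effect at most, but the signal strand is much more serious.

Pairing all 29 bases of HD22 makes a GC-rich duplex, worth roughly 35 to 45 kcal/mol at 25 °C. Aptamer folding and thrombin binding together repay perhaps 15 to 20. Thrombin does not recognise HD22 in duplex form, and spontaneous dissociation will be negligible during your preincubation. Even with HD1 holding thrombin nearby, the signal strand should stay on.

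That leaves HD1 working alone. The effector can still stiffen the linker and the antidote can still remove it, but there is no two-site binding for them to control. Any switching would most likely come from molecules that missed the signal strand during annealing.

To recover the switch, try shorter signal strands covering roughly 8 to 12 bases of HD22, and check release with a fluorophore and quencher. Run the construct without signal strand alongside, where you should see a long delay, a short one with effector, and a long one again after antidote.

With the design as written, expect three nearly overlapping sigmoidal curves, each rising only slightly later than thrombin alone, much like HD1 by itself.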